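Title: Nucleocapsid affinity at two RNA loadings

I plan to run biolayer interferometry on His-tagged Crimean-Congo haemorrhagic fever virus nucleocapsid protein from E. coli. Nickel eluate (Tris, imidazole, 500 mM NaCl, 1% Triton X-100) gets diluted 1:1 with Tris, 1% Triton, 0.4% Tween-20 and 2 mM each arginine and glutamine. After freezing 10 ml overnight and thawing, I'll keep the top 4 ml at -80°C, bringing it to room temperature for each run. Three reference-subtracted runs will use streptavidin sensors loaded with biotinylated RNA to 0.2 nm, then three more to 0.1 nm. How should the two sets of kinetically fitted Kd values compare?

Let's start with what the fit measures. Kd is the off-rate divided by the on-rate, and neither depends on how much RNA we load, provided the sites act independently. Halving the loading should mainly halve the signal.

Could crowding spoil that? We would need RNAs close enough for protein to bridge them, or enough binding sites to cause rebinding and transport limitation. Both 0.2 and 0.1 nm are light loadings, so we have probably left little crowding to relieve. A clearly faster off-rate at 0.1 nm would be the warning sign.

Next, we thaw the stock for every run, and the 0.1 nm runs come last. If this aggregation-prone protein loses activity, we overestimate its concentration, underestimate the on-rate and inflate the later Kd values. But a twofold shift needs about half the active protein to disappear over the three extra cycles separating the sets. We have detergent to shield it from ice surfaces and self-association, and the first freeze-thaw should tend to carry existing aggregates down with the dense, solute-rich liquid, away from the portion we keep. A loss that large seems unlikely, and would show as a steadily falling on-rate across runs. That fractionation also changes the concentration, so we measure protein in the mixed top 4 ml, although any error there affects both sets equally.

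We should therefore expect essentially the same Kd at both loadings, within roughly twofold, with similar rate constants. The 0.1 nm curves should be about half as tall and somewhat noisier.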